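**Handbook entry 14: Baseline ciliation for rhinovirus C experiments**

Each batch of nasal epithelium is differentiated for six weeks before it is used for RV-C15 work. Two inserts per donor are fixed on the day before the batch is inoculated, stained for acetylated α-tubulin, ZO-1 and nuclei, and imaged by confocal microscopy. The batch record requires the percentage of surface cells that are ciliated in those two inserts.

1. Confirm the fixation date. Rhinovirus C can disperse apical tubulin within 12 hours, making FOXJ1 the better identity marker. These mature inserts were fixed before exposure, so ordinary tuft scoring applies.
2. Count cells bearing apical tufts in randomly chosen fields, because handpicked fields bias the estimate.
3. Divide by all surface cells outlined by ZO-1 and multiply by 100, since basal cells do not belong in this denominator.
4. If you later score infected inserts, compare tufts with FOXJ1 yourself, because labs report mixed findings on tuft loss.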